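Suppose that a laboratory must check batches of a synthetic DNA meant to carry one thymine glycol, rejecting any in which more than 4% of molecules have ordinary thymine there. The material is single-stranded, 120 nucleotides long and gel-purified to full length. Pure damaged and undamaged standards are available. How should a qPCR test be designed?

Truncated synthesis products, the customary concern, are dealt with by the gel purification. The harder problem is counting a rare species by silencing an abundant one. Even a small escape from the majority can outweigh the minority being sought. Here the majority carries thymine glycol, which Taq sometimes traverses. With a primer ending several bases early, a flawless batch would appear about 6% undamaged and be rejected.

Better silencing comes, as a matter of observation, from a primer that overlaps the lesion and extends one nucleotide further. The reason is unproven, but its end may resemble a mismatch. Put an A opposite the glycol and pair the final base with the lesion's 5′ neighbour. Use non-proofreading Taq, since proofreading reduces discrimination to about one cycle. On the standards, compare endings from −1 to +2, measure the residual background b, and correct each apparent fraction f as (f − b)/(1 − b). If this sequence follows the known one, the +1 primer should win, with five to six cycles of separation.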